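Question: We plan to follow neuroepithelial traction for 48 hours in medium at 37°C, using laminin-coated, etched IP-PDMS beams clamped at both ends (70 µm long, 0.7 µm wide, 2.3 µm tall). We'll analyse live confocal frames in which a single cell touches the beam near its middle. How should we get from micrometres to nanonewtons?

Best answer: The usual objection is that neighbours pull against each other, but your single-cell frames take care of that.

Think instead about where your spring constant will come from. Anything slender and fixed at both ends resists a sideways push partly through whatever tension it carries, as a guitar string does. Dimensions and modulus won't reveal that tension, and it needn't survive a change of environment.

That is a plausible, unproven account of why these beams are about six times softer in liquid than in air, yet still three to eight times stiffer than tension-free models say. A true 5 nN pull would read as about 30 nN with a dry calibration, and under 2 nN with a calculated one.

So measure them submerged. Print near the substrate edge and mount it at 90°, so that the AFM pushes across the thin width. Use a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m. Take slow curves on rigid substrate and at midspan, and divide the first slope by the second to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt. Expect little further change from warming or two days in medium. Confirm linearity over your cells' range, then use F = kδ with no model-derived multiplier.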